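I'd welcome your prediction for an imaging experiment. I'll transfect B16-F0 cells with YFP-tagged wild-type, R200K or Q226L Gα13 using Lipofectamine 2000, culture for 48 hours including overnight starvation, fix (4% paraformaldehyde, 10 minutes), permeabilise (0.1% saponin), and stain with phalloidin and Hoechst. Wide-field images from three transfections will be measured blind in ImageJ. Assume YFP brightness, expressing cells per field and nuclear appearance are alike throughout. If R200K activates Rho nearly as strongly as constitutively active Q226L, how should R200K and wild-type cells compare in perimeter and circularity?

Let's be a B16-F0 cell that has just taken up plasmid. Over the first day we accumulate Gα13, and then the serum disappears, taking most of our external Rho stimulation with it. With wild-type protein, we stay fairly spread and keep our protrusions. With R200K, we keep driving RhoA and ROCK, so myosin tightens our cortex and pulls those protrusions in.

Could we round up so far that we die or wash away, leaving only flat, weak expressers to be measured? That would need substantial selective loss, which should show as fewer or dimmer YFP cells, or abnormal nuclei. All are alike across groups, so it is unlikely here.

Could we relax before measurement? Our mutant protein keeps signalling through starvation, a brief rinse is too short for respreading, and paraformaldehyde then fixes our outline before saponin arrives. Extra wild-type Gα13 might cause some contraction too, but it would have to approach the mutant's effect to erase the contrast, which is unlikely at matched expression without serum.

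We should therefore see a smaller perimeter and higher circularity in YFP-positive R200K cells than in wild-type cells, with values close to those for Q226L. Circularity is 4π times area over perimeter squared, so shrinking alone would not raise it, but losing protrusions and becoming rounder will.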